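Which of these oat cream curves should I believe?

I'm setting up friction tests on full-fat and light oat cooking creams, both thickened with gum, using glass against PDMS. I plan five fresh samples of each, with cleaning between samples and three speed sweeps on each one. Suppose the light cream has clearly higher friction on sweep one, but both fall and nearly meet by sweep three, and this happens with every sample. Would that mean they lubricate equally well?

Most people would first blame running-in, delete sweep one and call the creams equivalent. But conditioning of new PDMS should show mainly on the first sample. A fall that restarts with every sample argues against permanent wear, and deleting it would hide a repeatable difference.

Your scenario resembles what happens in certain sunflower-protein mayonnaises, where successive sweeps reduce friction proportionally more in the reduced-fat product. It isn't established for oat creams, so confirm it by plotting your readings against sweep number and sample order. The emulsion might be breaking down, or it might be leaving a film that cleaning removes. These curves can't tell you which.

For each cream and speed, take the mean and standard deviation of the five first sweeps, and repeat for the second and third. Your n is five. Lumping all fifteen together would mix dependent readings and water down the contrast.

Later sweeps suit a question about prolonged working once they have levelled off, and the first isn't automatically closest to the mouth. If the early gap exceeds your scatter, show all three and conclude that the light cream lubricates worse initially and approaches the full-fat one with working.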